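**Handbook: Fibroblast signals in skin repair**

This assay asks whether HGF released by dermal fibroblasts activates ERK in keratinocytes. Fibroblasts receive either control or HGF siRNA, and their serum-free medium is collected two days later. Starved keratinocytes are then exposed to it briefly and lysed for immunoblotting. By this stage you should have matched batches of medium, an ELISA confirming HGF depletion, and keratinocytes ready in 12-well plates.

1. Find a submaximal dose of control medium before comparing anything. Try full strength, 1:5, 1:20, 1:50 and 1:100, extending the series until phospho-ERK declines. In potent medium, leftover HGF and other growth factors can sustain a maximal signal and conceal the knockdown.
2. Select a strength just off the plateau but clearly above unstimulated cells, since a decrease is detectable there. Medium that is already submaximal can stay undiluted.
3. Prepare both media at that strength with the same serum-free diluent. Hold it constant across independent repeats, and report it, because your conclusion applies to that dose.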